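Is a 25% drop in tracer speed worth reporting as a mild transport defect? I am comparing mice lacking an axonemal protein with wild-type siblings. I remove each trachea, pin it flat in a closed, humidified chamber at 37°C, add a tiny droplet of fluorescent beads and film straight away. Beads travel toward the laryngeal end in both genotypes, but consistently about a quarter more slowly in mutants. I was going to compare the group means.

Tracer in a large airway can be carried by two things, beating cilia and exhaled air. In an anesthetized mouse that is breathing quietly, airflow can sustain around four fifths of normal clearance even when the cilia are motionless. It adds little when they work, so no fixed subtraction removes it. That is why whole-animal measurements of ciliary transport are best made by depositing tracer and imaging at 37°C immediately after euthanasia. Laboratories disagree on the extent of this masking, and anyone imaging live mice should check it by comparing breathing and euthanized groups.

Your tracheas, however, sit in a closed chamber with no breath passing through them. Airflow cannot be propping up the mutant speed, so go ahead as planned.

Calculate each bead's speed as distance divided by time, average within each trachea, and compare genotypes with the mouse as the unit of replication. Report 100 × mutant mean/wild-type mean with a confidence interval. If that interval supports the drop you describe, a modest transport defect under these conditions is the right reading.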